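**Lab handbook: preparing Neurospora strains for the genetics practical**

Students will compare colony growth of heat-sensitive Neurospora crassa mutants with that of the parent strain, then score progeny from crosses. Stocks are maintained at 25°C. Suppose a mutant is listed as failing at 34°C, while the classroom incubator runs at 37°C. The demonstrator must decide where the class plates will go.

1. Inoculate mutant and parent equally on matched plates at 25°C and measured temperatures of 34°C and 37°C, because hotter is not always stricter. In budding yeast lacking BOI1 and BOI2, some plasmid-borne, full-length BOI1 mutants fail at 35°C yet grow quite well at 37°C.
2. Compare growth once the parent has grown. That reversal isn't established in Neurospora, so your own plates must decide.
3. Put class plates at a temperature where you saw the mutant fail and the parent thrive, so that students don't score mutant progeny as normal.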